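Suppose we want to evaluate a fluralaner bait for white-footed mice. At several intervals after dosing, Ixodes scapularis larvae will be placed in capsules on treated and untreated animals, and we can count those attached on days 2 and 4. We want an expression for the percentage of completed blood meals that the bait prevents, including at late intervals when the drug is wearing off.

Collect the replete larvae that fall from each mouse, and build the expression on them. The reason follows from what changes an attachment count.

Between inspections, F larvae leave the count after feeding fully, L leave it for other reasons, and G join it by attaching late or coming into view. Thus day 4 count = day 2 count − F − L + G, and the difference between the counts is F + L − G. We want completed meals alone.

If that difference captures a share a of completed meals on treated mice and b on controls, the apparent ratio of treated to control feeding is the real ratio multiplied by a/b. Efficacy is inflated whenever a is smaller than b. With fipronil in this host and tick, that happens under partial protection, adding roughly 10 to 15 percentage points and sometimes giving a false 100%. It has not been established for fluralaner, but direct collection spares us from assuming that subtraction treats both groups alike.

1. Allocate about ten treated and ten control mice to each interval, and apply 40 larvae per mouse.
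2. House every animal over its own water moat.
3. Search each moat twice daily through day 4, continuing while live larvae are feeding.
4. List the replete total for each host, since a single mouse can account for all of a group's survivors.
5. Average the totals to get C for controls and T for treated mice. The fraction of feeding that remains is T/C, so efficacy is 100 × (C − T) / C.
6. Before using subtraction in later fluralaner work, compare it with the replete count on a few individual controls and partly protected mice. If it captures the same share in both groups and never gives zero for a host with survivors, keep it as a rough per-host index and confirm any 100% by collection. Otherwise, collect from every mouse.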